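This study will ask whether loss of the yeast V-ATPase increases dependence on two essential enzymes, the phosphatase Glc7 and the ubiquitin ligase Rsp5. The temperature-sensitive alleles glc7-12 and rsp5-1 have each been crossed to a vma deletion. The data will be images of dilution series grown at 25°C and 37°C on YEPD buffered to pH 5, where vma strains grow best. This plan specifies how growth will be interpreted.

The natural first step is to treat 37°C as lethal for both alleles and look for interactions only at 25°C. That could miss the effect, because this medium suppresses both alleles. We predict clear growth of each conditional single mutant at 37°C and very poor growth of each double mutant.

We will first spot the conditional mutants and wild type on buffered and unbuffered YEPD at both temperatures. Mutant growth at 37°C confined to buffered plates will count as suppression. Growth on both media will prompt strain and incubator checks.

Next, all four genotypes from each cross will share a pH 5 plate. We will use independent spores isolated at 25°C and verify vma strains by poor growth at pH 7.5. With W denoting fitness relative to wild type on that plate, we will calculate W(double) − W(conditional) × W(vma). Consistently negative values will indicate an aggravating interaction.

Prior evidence for suppression is qualitative and comes from one laboratory, so our controls will govern interpretation. We will not assume wild-type colony size or fully restored enzyme function.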